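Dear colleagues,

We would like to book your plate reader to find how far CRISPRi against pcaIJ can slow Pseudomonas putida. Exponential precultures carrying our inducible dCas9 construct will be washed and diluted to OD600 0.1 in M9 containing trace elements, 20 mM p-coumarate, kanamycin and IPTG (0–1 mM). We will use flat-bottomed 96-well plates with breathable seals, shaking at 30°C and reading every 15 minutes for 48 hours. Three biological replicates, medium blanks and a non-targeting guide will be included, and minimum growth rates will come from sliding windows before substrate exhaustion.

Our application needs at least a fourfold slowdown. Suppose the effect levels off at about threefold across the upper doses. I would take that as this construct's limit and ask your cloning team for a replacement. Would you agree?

What do all the induced wells share? They receive IPTG at inoculation, before growth on their only carbon source is established. If that timing weakens the effect, our controls won't show it: every dose and replicate shares the schedule, and the non-targeting strain has no knockdown to weaken.

Logic only makes this possible. It takes experimental evidence on pcaIJ repression, still limited, to know that induction in early exponential growth can give a nearly twofold lower minimum rate, for reasons unproven. That could clear the fourfold requirement.

Let's postpone cloning and add uninduced 180 µL wells of both strains. When ln(OD) starts rising linearly, with at least three doublings left, we add 20 µL of 2.5 mM IPTG, then compare minimum rates with wells induced from the start.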